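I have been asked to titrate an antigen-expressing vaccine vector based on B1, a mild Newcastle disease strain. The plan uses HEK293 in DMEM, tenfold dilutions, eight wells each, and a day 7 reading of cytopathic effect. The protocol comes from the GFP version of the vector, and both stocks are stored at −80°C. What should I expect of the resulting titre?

The signal here needs the host cell's cooperation as well as the event I care about. Wherever that is so, a cell that doesn't oblige turns a real positive into a blank. I remember that in flies a fluorescent marker of DNA recombination can stay dark in one cell type when inserted in certain genes, possibly because the cell silences it along with the surrounding gene. Success with one insertion doesn't vouch for another.

For me, the cooperation is a visible change of shape, and success with GFP doesn't vouch for the vaccine. If infected wells look normal, my titre will be low, by about 25% for each one missed, and doses based on it will be too large.

With the related LaSota strain, a vaccine construct can give only isolated rounding on HEK293 while the reporter reads well, and DF-1 may show nothing. LaSota is best started on adherent Vero in serum-free VP-SFM. For B1 that ranking is only a suspicion. I'll titrate the actual vaccine in triplicate under both conditions, with 1 µg/mL TPCK-trypsin in samples and mocks, scoring aggregates and disruption on days 4 and 7. I'll keep whichever gives clear, early damage, the higher titre and healthy mocks.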